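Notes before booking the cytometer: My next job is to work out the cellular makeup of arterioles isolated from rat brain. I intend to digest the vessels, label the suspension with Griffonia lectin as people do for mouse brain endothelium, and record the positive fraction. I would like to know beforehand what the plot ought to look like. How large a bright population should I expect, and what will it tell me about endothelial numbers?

Above all, I need to co-stain an aliquot with anti-CD31 before I name any population. In cortical arterioles from young male Sprague-Dawley rats, digested with Liberase TM and trypsin and stained in EDTA buffer, this lectin labels smooth muscle and leaves endothelium dark. So I may see a little over half the live cells light up without any being endothelial. Size alone won't identify them, and results differ between labs, so my own digest has to answer the question.

My steps will be these:

1. I'll stain with 5 µL of lectin-FITC (Sigma L2895) in 500 µL of PBS containing 0.5% BSA and 2 mM EDTA for 15 minutes at 4 °C, then wash.
2. I'll follow with anti-CD31-PE at 10% v/v in 200 µL, for the same time at the same temperature, and wash again.
3. I'll include anti-CD11b in another colour to exclude microglia and macrophages, and prepare single-stain controls.
4. I'll gate on live, single, CD11b-negative cells and plot lectin against CD31.

If I get two separate populations, the lectin-positive one is probably smooth muscle. I'll call it presumptive until I confirm it with smooth muscle actin staining, or with qRT-PCR for Acta2 and Myh11 on sorted cells.

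If many cells carry both labels, the lectin binds my endothelium and cannot identify smooth muscle alone. If it labels the CD31-positive cells and spares the rest, it is a valid endothelial marker in my hands. If nothing takes up lectin, I can conclude nothing until the reagent and buffer pass a positive control.

Why endothelium would stay dark is unknown. Species is one possibility, but proteases might strip binding sites or EDTA might weaken binding. I'll repeat the co-stain whenever I change enzymes, buffer or lectin product, and I'll take my endothelial numbers from CD31.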